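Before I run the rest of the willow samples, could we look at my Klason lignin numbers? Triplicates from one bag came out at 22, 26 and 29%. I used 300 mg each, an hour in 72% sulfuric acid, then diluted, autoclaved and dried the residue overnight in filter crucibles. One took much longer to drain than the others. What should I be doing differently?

A spread of 22 to 29% is too wide, so hold off on the rest. Triplicates should agree within about one percentage point. My best bet is incomplete hydrolysis in the 72% acid, because clumps leave carbohydrate that weighs as lignin and can clog the filter. Check whether the slow crucible gave the 29%, which would point to this or to poor washing.

I'd tighten things in this order:

1. Stir thoroughly. Use 3.00 mL of acid per 300 mg at 30 °C for 60 minutes, working out lumps with a glass rod every 5 to 10 minutes. Add 84 mL of water and autoclave, sealed, for an hour at 121 °C.
2. Filter and wash consistently. Let the solids settle, decant through a medium porosity crucible, then rinse everything across. Wash with at least 50 mL of hot water, until the washings are no longer acidic, since retained acid adds weight and chars the residue. Time water through the empty crucibles first to catch blocked frits.
3. Make the sample uniform. Bark and fines segregate in the bag, and bark usually reads higher. Mill to pass 20 mesh and mix before subsampling. Extract with water and then ethanol if you haven't, because extractives inflate the result.
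4. Control the weighing. Your whole spread is only 21 mg. Dry at 105 °C to constant weight, cool in a desiccator for a fixed time, and measure moisture on a separate portion. Ash the residue at 575 °C in porcelain filter crucibles and subtract the ash.

If you still have the residues, rewash, dry and reweigh them. If the high values fall, washing or drying was responsible. Otherwise, suspect hydrolysis or sampling.

Then run one more triplicate beside a reference wood, saving filtrate before washing for acid-soluble lignin. If only the willow scatters, remill and remix it. If both do, run empty crucibles through the procedure to check for weight drift.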